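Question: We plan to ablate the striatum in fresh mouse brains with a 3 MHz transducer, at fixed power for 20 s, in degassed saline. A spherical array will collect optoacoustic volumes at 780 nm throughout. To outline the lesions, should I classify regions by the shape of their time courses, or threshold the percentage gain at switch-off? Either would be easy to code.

Best answer: A threshold requires the readout to keep moving one way as damage accumulates. That can fail whenever the damage also obstructs whatever you probe it with, since the worst affected place then answers weakly.

Your probe is light. Warming makes tissue produce more sound per unit of light, but coagulated brain scatters more, and its centre probably receives less. The focal signal can therefore reverse partway through sonication, while neighbouring tissue levels off above it. Your threshold could select a ring and call the dead centre spared.

Use the time courses, and look for a rise that gets cut short. Express each voxel as fractional change from its median over a 10 s baseline. Drop voxels that fall from the outset, but retain those that rise first. Average in ellipsoidal shells about 0.3 mm thick, then fit a saturating exponential to the 20 s of heating. Mark shells with a clear but interrupted rise and R² under 0.95, and put the boundary within the outermost one. Not every lab finds this behaviour, so confirm it, and tune the cutoff, on stained sections.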